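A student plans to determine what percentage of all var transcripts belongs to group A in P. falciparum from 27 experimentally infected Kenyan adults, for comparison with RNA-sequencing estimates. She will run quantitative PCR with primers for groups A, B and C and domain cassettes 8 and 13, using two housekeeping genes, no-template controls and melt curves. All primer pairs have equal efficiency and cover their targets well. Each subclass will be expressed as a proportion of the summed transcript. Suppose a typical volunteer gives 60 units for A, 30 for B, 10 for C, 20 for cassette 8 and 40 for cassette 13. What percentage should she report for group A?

Dividing each signal by the sum works for categories that are mutually exclusive and together cover the whole. RNA-sequencing estimates normally meet that condition because each transcript is assigned to one group. Her five assays don't, because they mix two classifications. Groups A, B and C are defined mainly by upstream sequence and chromosomal position, whereas cassettes are runs of domains within those same genes. Cassette 13 occurs in group A genes, and cassette 8 typically occurs in B/A hybrids with a group B upstream region.

With good primer coverage, the 40 units of cassette 13 are therefore already among the 60 for A, and the 20 of cassette 8 are already among the 30 for B. Summing all five counts those transcripts twice, giving 60/160, or 37.5%. That is a large distortion, and it would vary between volunteers with their cassette expression. Equal efficiencies, housekeeping normalisation and clean melt curves cannot correct it.

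The three groups also omit var2csa, but it would need to contribute about 10 units to lower the answer by five percentage points. That is unlikely to be typical here, and she can simply exclude it from the sequencing denominator too.

She should report 60% for group A, calculated as 60/(60 + 30 + 10), and state that the denominator is A plus B plus C. The cassettes should appear separately as subsets, with cassette 13 at 40% and cassette 8 at 20% of that total. For the comparison, she should make sure the sequencing analysis also assigns B/A hybrids to B.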